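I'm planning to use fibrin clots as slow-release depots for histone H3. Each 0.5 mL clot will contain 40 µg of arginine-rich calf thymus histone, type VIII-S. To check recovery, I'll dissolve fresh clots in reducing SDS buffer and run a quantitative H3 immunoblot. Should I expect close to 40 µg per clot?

Best answer: Your expected value treats everything weighed as the analyte. When a total has several contributors, that exaggerates the one you care about. Metabolism researchers risk this when they count all acid from drug-treated cells as glycolysis, although even sugar-free cells give a signal.

Your balance counts every histone, while your antibody sees only H3. Expect well under 40 µg, which you could mistake for poor recovery.

The available LC-MS/MS evidence, though limited, puts H4 and H2 variants in the majority in VIII-S, with H3 a minor constituent. Describe your loading as 40 µg of mixed core histones and give the lot. Check the powder itself by LC-MS/MS and immunoblot, as clot cloudiness won't identify it. For an H3 depot, load recombinant H3.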